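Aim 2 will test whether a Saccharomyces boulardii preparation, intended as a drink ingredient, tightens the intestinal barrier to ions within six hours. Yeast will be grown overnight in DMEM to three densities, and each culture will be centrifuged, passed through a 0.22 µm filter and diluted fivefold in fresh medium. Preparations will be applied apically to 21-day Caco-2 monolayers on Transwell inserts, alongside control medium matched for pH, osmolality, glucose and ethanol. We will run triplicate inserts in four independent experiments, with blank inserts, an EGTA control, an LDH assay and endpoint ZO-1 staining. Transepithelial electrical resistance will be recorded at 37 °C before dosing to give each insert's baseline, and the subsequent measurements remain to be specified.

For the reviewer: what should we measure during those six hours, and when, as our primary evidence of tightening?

The claim concerns permeability to ions, which is what transepithelial electrical resistance measures. It can also be read repeatedly on the same insert, and the baseline is already planned. Flux of a tracer such as fluorescent dextran would address larger solutes, whose passage can change independently of ion conductance.

The question is whether anything in this preparation would make resistance misleading. Live yeast could settle on the monolayer, consume glucose and acidify the medium during the assay, but centrifugation and filtration remove the cells. Spent medium could alter resistance through its bulk composition, but the yeast are grown in DMEM, the filtrate is diluted fivefold, and the control is matched for pH, osmolality, glucose and ethanol. Blank inserts account for the resistance of the fluid and membrane. Continued maturation should contribute little over six hours in 21-day monolayers, and both that drift and the disturbance of changing medium will appear in the controls.

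Resistance does include current through cells as well as between them, so a rise would not by itself identify a junctional mechanism. The aim as written does not require one. ZO-1 staining provides supporting information, LDH will flag overt injury, and EGTA will show that the system responds when junctions open. I am confident that the conventional measurement suits this design.

Go ahead with resistance as the primary evidence, reading each insert at 30 minutes, at one hour and then hourly through six hours, at 37 °C as for the baseline. Subtract the blank, multiply by membrane area, and express each value relative to that insert's own baseline. Make the primary comparison the area under this curve from one to six hours against matched control medium, since the earliest reading is likely to reflect handling. Average the triplicates so that the four independent experiments are the units of analysis. A sustained rise above both baseline and control would support tightening, particularly if it increases with the density of the source culture.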